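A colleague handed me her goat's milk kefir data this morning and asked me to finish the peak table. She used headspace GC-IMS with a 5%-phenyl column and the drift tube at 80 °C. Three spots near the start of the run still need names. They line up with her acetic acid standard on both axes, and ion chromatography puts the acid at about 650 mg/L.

I should run separate acetic acid, ethyl acetate and diacetyl standards, then a low-yeast goat's milk culture assayed at 650 mg/L of acid or more. Her match is insufficient because the two aroma compounds can together mimic those spots, and the acid can escape detection even around 700 mg/L. Labs differ on this, hence my own check. If the culture lacks the spots, I'll pencil in whichever aroma standards match and quote the acid from ion chromatography. For overlapping diacetyl, I'll try roughly 120 °C if our drift tube allows it, or else a polar column.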